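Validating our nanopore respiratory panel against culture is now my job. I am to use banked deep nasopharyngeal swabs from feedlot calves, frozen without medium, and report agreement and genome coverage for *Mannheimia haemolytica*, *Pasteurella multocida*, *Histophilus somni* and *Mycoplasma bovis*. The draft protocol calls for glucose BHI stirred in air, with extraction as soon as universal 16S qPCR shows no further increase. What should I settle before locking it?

The draft uses a universal signal to time a test that will be scored species by species. In these enrichments 16S stops increasing at 10 h, but some culture-positive swabs, at least, keep accumulating *H. somni* DNA to about 14 h. Positive and negative calls are already fairly good at 10 h. What I would sacrifice is depth, typically by a factor of three or more.

I might have rejected the broth, given that pure *H. somni* normally wants CO₂ and supplements, but it does enrich from such swabs. What nobody has shown is that our bank follows the same timing. My order of work is this:

1. I'll set aside four known positives, covering the targets, and one negative, all stored our normal way.
2. After a brief thaw, each head goes into 14 mL BHI with 1% glucose. I'll incubate at 35°C with vigorous stirring under a seal that admits air.
3. I'll pellet 1 mL at 0, 8, 10, 12, 14 and 16 h.
4. I'll run qPCR for each species and calculate copies per mL, because loading a fixed DNA mass reports only its share.
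5. I'll plot the positives on their own so the negative can't flatten the picture.
6. If *H. somni* never beats its 0 h value, I'll treat broth negatives as unreliable and test fresh swabs or supplemented broth in 5% CO₂. Otherwise I'll take the hour when the targets are highest together.

Waiting should suit *P. multocida*, which also peaks at 14 h. *M. haemolytica* plateaus by 8 h in qPCR, yet tends to give more sequence at 14 h than at 10 h. *M. bovis* is scarce at either time, and waiting loses some detections.

I'll move *M. bovis* to a separate assay, write 14 h into the draft, and run the five-swab pilot before sign-off.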